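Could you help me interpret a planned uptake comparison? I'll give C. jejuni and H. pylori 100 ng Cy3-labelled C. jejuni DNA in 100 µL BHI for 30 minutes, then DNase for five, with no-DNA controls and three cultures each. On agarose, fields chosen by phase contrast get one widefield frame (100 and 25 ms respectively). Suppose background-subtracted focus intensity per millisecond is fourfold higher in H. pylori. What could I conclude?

The camera measures emission from Cy3 remaining after DNase treatment. Without uptake, accessible DNA would be digested and bright foci should largely disappear. Autofluorescence could mimic them, but the no-DNA controls reveal that for each species. Both receive the same labelled DNA, and Cy3 is fairly insensitive to pH, so local chemistry is unlikely to create a fourfold difference.

Bleaching could preferentially dim C. jejuni because its exposure is longer. To explain the result, however, it would have to remove about three quarters of the signal averaged over just 100 ms. With ordinary widefield illumination and no fluorescence exposure during field selection, the likely loss is roughly a few percent or less.

The fourfold result also matches the exposure ratio, meaning that raw signals are similar. That is expected when a fourfold brighter object receives a quarter of the exposure. With unsaturated pixels and identical illumination and gain, dividing background-subtracted intensity by time is valid.

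The supported conclusion is that H. pylori accumulates roughly four times as much DNase-protected labelled DNA per focus in 30 minutes under these conditions. This reflects uptake across the outer membrane, without establishing cytoplasmic entry or transformation frequency.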